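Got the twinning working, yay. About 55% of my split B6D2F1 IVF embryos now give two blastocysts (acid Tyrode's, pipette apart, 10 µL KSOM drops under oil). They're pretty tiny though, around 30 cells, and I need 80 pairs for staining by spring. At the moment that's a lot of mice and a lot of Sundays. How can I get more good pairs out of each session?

Nice work! Around 30 cells is normal for half-embryos in KSOM, so aim first for better pair survival. Your 55% implies roughly 74% per half, and reaching 85% would give about 72% pairs.

I'd start with gentler splitting. Move small batches out of the acid Tyrode's just as the zona disappears, wash three times, and give them 5 to 10 minutes in warm calcium- and magnesium-free medium with BSA before separating with a fire-polished pipette. If acid still seems harsh, try 0.5% pronase. Culture each half in its own needle-pressed microwell, which keeps its cells together, using KSOM with amino acids and 5% oxygen if available. Keep some zona-free, unsplit controls: if they also struggle, fix the zona removal or culture first.

Halves can grow larger in a single-step human IVF medium such as SAGE 1-Step, giving you more cells to stain. It may not give you more pairs, so try it beside KSOM in one session, score both size and pair yield, then use one medium for all 80.

To reclaim your Sundays, vitrify 2-cell embryos in bulk. Give PMSG on Monday and hCG on Wednesday, do IVF on Thursday and freeze on Friday. Then warm and split on any Tuesday and fix on Friday, checking one small batch against fresh embryos first. Buying frozen 2-cell embryos also works.

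Even at 55%, about 180 embryos gives you 80 pairs with a margin for staining losses. At 20 to 25 usable embryos per female, that's roughly eight to ten donors. Pilot your antibodies on spare singletons, and stain sisters in the same run.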